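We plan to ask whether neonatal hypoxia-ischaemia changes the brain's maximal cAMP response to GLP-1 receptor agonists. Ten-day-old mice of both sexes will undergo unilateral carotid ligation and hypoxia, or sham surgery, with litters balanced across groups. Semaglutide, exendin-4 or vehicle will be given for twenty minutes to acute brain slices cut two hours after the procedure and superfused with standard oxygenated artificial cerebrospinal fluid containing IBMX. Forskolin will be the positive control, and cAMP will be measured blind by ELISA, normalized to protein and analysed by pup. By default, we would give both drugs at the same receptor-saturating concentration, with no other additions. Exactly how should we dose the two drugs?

Because you want a maximal response, the drugs need not be matched for potency. Equal concentrations will serve provided that each stays intact, remains free in solution and reaches receptors throughout the slice in saturating amounts.

Degradation is unlikely to interfere. Both peptides resist DPP-4, and superfusion continually replaces whatever proteases from injured tissue remove. Semaglutide's strong albumin binding would greatly lower its free concentration in plasma or a BSA-containing buffer, but your fluid contains no albumin, and any that leaked into the injured brain will be washing out while fresh drug arrives.

Delivery is the strongest objection. Without carrier protein, peptide can stick to tubing, and semaglutide's lipid chain could slow its passage through swollen tissue, so that underexposure might look like a reduced maximum. That would matter near the EC50. However, both drugs activate the receptor at low nanomolar concentrations or below in albumin-free medium, so at 1 µM even a 90% loss would leave a wide margin. Assuming slices about 300 µm thick and an effective diffusion coefficient of a few times 10⁻⁷ cm²/s, diffusion to the centre takes roughly five to ten minutes, and only a small fraction of the bath concentration has to arrive to saturate the response. Some desensitization will occur over twenty minutes, but IBMX preserves much of the accumulated cAMP, and the exposure is identical in injured and sham tissue.

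The risk that equal dosing distorts your comparison is small, so keep your default. Give each drug at the same saturating concentration, for which 1 µM is suitable, for twenty minutes in the IBMX-containing fluid, with matched vehicle and no other additions.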